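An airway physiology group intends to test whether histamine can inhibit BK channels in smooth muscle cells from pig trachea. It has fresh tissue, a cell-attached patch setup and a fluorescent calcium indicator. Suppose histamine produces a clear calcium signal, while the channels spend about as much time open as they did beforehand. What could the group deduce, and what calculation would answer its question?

A patch yields NPo, its channel count multiplied by open probability. As a simple model, let an agonist multiply NPo by a factor C through raising calcium, and by a factor H through any inhibitory action. Then:

NPo(after)/NPo(before) = C × H.

A ratio near one fits an agonist that does nothing to the channel, but it also fits opposing effects. The flat record thus cannot prove that histamine is unable to inhibit BK. If calcium were already held high and the agonist did not change it, C would be one, and the ratio would give H at that calcium level.

Ionomycin provides this condition in rat renal arteriolar smooth muscle cells. There, angiotensin II alone raises calcium and leaves BK activity flat, whereas in ionomycin it adds no calcium rise and suppresses activity by around nine tenths. Whether this carries over to histamine in pig airway is not established, so the following is an approach to try.

1. Image calcium while adding 1 µM ionomycin and then histamine. Check for a further rise, since one would undermine setting C to one.
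2. Start from the renal recording conditions, which are room temperature, physiological saline with 1.8 mM calcium, and about 145 mM KCl in a pipette at 0 mV.
3. Measure resting NPo, apply 1 µM ionomycin, and measure the plateau.
4. Keep ionomycin in the bath and add the planned histamine dose.
5. Calculate inhibition as 1 − NPo(histamine plus ionomycin)/NPo(ionomycin).
6. Compare with cells given vehicle at that same time, because fading would also lower the ratio.

H need not be the same at every calcium level, as high calcium might itself bring about or deepen inhibition. The group should try the plateau before dismissing histamine, and describe any drop beyond the vehicle response as inhibition at high calcium.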